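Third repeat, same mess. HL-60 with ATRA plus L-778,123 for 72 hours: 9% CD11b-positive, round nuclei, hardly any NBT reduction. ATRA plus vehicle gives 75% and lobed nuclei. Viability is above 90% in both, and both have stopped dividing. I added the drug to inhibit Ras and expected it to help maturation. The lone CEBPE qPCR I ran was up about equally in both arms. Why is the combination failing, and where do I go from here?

Your cells are probably still differentiating, as the CEBPE hints. L-778,123 inhibits geranylgeranyltransferase I as well as farnesyltransferase. Continuous exposure suppresses surface CD11b and the burst, probably because trafficking and the oxidase need prenylated proteins. It also prevents lobulation, so all three readouts can falsely suggest a block. Growth arrest won't help you decide, since the drug alone causes it.

First, repeat CEBPE alongside ITGAM, ITGB2, JAML and CYBB at 72 hours, including untreated and drug-only controls and a stable reference gene. Induction well above those controls, resembling ATRA plus vehicle, means the program is running.

In parallel, wash out both agents at 24 hours and read at 72. Expect CD11b and NBT reduction to appear while nuclei stay unlobulated. That pulse suffices with 5 µM ATRA. At lower doses, restore ATRA to both arms if the vehicle washout fails to differentiate. You need both tests, since transcripts don't prove function and washout can't exclude a reversible block.

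Call a block only if transcripts fail too. Then compare ATRA plus tipifarnib (about 100 nM), GGTI-298 (2 to 10 µM, watching viability) or both, at 72 and 120 hours to catch a delay. Blot for unprenylated Rap1A, the HDJ2 shift and phospho-ERK, since maturation needs sustained ERK signaling. Follow a GGTI-298 effect with PGGT1B knockdown, and a tipifarnib effect by pursuing farnesylated targets. If it takes both, suspect N-Ras and try a MEK inhibitor.

If you simply want better maturation, drop the drug and extend ATRA to five days.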